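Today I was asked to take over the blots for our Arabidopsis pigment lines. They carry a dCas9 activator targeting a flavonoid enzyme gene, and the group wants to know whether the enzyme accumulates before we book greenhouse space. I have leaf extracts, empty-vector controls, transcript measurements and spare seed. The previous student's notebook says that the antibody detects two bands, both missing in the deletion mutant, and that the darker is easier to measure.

Being easy to measure does not make a band informative. What I need is one that follows increased expression, and a deletion mutant cannot identify that for me.

I know of a precedent in mouse neurons. With Cnr1 switched up by CRISPR, the prominent ~33 kDa signal from the Immunogenes CB1 antibody holds steady, while a weak ~45 kDa signal reaches around two to five times its baseline. Reading the darker band there suggests failure, and adding the bands shrinks the effect. Experience elsewhere is mixed, so I cannot assume that my paler band is the responder. The leaves will have to settle that.

The existing extracts can be my pilot. After diluting them to establish where each band reads linearly, I will calculate, band by band, the loading-corrected intensity over the mean loading-corrected intensity in empty-vector plants. Then I will fix my choice of readout and test it on newly sown plants.

The group will get both ratios, labeled by apparent size. Before we book space, I will also check the transcript's direction and assay enzyme activity.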